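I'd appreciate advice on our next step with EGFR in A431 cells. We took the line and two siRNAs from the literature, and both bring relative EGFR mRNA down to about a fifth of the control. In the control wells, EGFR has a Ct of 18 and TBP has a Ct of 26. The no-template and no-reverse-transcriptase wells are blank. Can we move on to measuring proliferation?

Relative expression values come from normalizing to a reference gene and setting the control to one. They can mislead when the target is barely expressed, because a drop from almost nothing still looks substantial. Your control EGFR signal appears eight cycles before TBP, so there is plenty of transcript, and the usual reading of about 80% knockdown holds.

Go ahead in A431. Compare growth with each siRNA against the non-targeting control, confirm protein loss over the assay period, and test any shared effect by rescue with an siRNA-resistant construct.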